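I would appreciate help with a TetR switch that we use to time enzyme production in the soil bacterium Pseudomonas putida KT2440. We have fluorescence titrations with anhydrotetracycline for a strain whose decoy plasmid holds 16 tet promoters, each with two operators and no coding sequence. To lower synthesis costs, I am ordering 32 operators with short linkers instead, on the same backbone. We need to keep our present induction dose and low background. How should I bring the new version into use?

Order some shorter arrays too, because 32 bare operators will probably be a stronger decoy than you have now. In E. coli, TetR is sequestered more effectively by spaced operators than by the same number within promoters, even promoters with nothing to express. A direct swap would then raise your background, cut fold induction and turn the switch on at a lower dose. The bacterial evidence is narrow and supplies no conversion factor, so check the ranking in P. putida as follows.

1. Make bare arrays of 8, 16, 24 and 32 operators. Use varied spacers of 10–30 bp, exclude sigma factor binding elements, and put a terminator downstream. Make arrays of 4, 8 and 12 promoters to accompany your existing 16.

2. Determine plasmid copy number in your host. Multiply it by repeats and by operators per repeat to obtain sites per cell.

3. Titrate all the strains together, with the empty backbone as your zero, since the plasmid alone can change output and growth. Include uninduced wells and several doses below your current minimum, or you could miss the rise of the new curves.

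4. Fit f(I) = αk + kIⁿ/(Kⁿ + Iⁿ). Here I is inducer concentration, αk is background, k is amplitude, K is the half-maximal dose and n is steepness. Fold induction is (1 + α)/α. Leave K unreported if a curve is almost flat.

5. Graph K, background and fold induction against sites per cell for each design. Read off how many bare sites reproduce your 16-promoter strain, and take the shortest array that meets your needs. This measured equivalence should decide which plasmid you adopt.

6. Passage that strain for the length of a production run, then confirm array size by restriction digest. Examine it by flow cytometry as well, because repressor decoys tend to increase variation between cells.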